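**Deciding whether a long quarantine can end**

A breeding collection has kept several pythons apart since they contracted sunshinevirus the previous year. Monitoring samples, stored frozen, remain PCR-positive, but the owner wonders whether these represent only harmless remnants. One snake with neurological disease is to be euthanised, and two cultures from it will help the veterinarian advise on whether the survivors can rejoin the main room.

The advice is only as sound as the specimens cultured. Chronically affected brain usually yields no virus, which could falsely suggest clearance. Instead, compare the snake's serial oral-cloacal swabs by qPCR, then clarify, filter (0.45 µm) and culture the one with most virus. Use pooled liver and kidney for the remaining culture. Growth from a swab proves infectious shedding on the day it was taken, so note that date. Negative cultures cannot establish clearance, and survivors that remain PCR-positive should stay separated.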